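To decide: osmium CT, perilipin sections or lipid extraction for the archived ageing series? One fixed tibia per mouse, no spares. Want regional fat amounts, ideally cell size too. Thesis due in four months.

I'll go with perilipin sections, the only option giving both regional fat and cell size. They also work if storage has leached the lipid. Extraction destroys the bone, and routine osmium CT can't separate packed cells.

I'll decalcify in 14% EDTA for two to three weeks, then cut 5 µm longitudinal paraffin sections at three levels. Working blind, I'll measure proximal and distal fat area fraction and cell size. That should take eight to ten weeks. Tibiae stored for years may split proximally and lose marrow, so I'll check the cortex and take proximal values only from intact bones.

With no spares, I'll pilot on practice bones, using adhesive slides and gentle retrieval at 60 °C to keep sections attached. If perilipin is weak, adjacent H&E sections will do. Any bone microCT must come before decalcification, and osmium only wins if 3D volume becomes essential and storage was alcohol-free.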